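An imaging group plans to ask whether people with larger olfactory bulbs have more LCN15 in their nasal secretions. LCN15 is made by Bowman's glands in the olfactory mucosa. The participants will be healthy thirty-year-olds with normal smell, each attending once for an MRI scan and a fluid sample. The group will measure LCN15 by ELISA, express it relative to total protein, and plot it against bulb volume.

Question 1. How should the fluid be collected, and why is the most direct approach a poor choice?

Answer. It should be collected by a small head-down saline lavage. Placing a sponge in the olfactory cleft under direct view seems better, as its position is known and its fluid is some sixteen times richer in protein. Neither feature shows how much olfactory secretion it has gathered. In people of this age with normal smell, lavage provides approximately tenfold more LCN15 per unit total protein, which is the quantity being plotted. The saline may reach deeper mucosa, although the reason for the difference is not settled.

Question 2. What are the steps from participant to plotted value?

Answer. Position the participant face down, with knees bent and forehead resting on the floor. Introduce 1 mL of saline, warmed to 37 °C, into one nostril. After 1 minute, have them stand and collect the fluid. Freeze it in liquid nitrogen and store it at −80 °C. Measure total protein, dilute to 2.5 µg/mL, and run the ELISA, checking that readings lie within the standard curve. Sponge fluid at that dilution can drop below the bottom standard. Divide the LCN15 reading in ng/mL by 2.5 to obtain nanograms per microgram of protein. This cancels the unknown dilution by saline, though protein from other sources still affects the ratio.

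Question 3. If a participant's value is very low, should it be discarded as a failed collection?

Answer. A low value is not sufficient reason. LCN15 ranges widely among healthy people, and an occasional lavage has too little for a clear western band. Removing such values could remove the very variation the group hopes to relate to bulb size. The group should record any spills or posture problems at the time, and keep every properly collected lavage in the analysis.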